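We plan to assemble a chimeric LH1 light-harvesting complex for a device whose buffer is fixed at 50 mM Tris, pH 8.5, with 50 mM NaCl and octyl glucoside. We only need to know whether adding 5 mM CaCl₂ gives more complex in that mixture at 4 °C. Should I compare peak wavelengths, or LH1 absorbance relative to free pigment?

Calcium precipitation is the usual worry, but your buffer contains no phosphate. More interesting is the salt common to both samples, since anything in vast excess can interfere with what it should support, as pyridine solvent does when it attacks a reactive sugar during coupling. Salt can abolish a fragile chimera's calcium-free assembly, making calcium seem indispensable.

That may well happen here. However, you are asking only what works in the device's buffer, so any suppression by salt belongs in the answer.

Keep your buffer and take the second option. Split one preparation, add calcium to half, chill both, and compare LH1 absorbance relative to free pigment. Wavelength would be a poor guide, because calcium can raise the yield without moving the peak.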